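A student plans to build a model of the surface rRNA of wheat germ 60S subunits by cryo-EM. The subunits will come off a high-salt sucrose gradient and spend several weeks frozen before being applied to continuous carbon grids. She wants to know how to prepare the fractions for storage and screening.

**Why not simply exchange into plain buffer?**

With little sucrose, frozen human 60S can aggregate and lose peripheral rRNA order despite carbon support and a core near 2 Å. Faint surface density therefore need not be biological.

**Does that apply to wheat?**

It is a risk. The evidence is limited and comes from human subunits, where about 12% sucrose in storage and 1.2% on grids helps.

**What should she do?**

Since the sensitive stage is unknown, she should keep sucrose through concentration and freezing, and screen a grid at about 1% alongside her usual ones.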